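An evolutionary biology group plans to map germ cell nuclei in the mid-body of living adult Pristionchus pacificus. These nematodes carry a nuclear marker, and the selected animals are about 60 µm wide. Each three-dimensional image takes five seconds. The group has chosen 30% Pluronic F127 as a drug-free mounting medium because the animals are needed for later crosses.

**1. What will most affect whether the nuclei are mapped correctly?**

The gap between slide and coverslip matters most, since it determines how firmly the glass grips the body. In similarly sized adult C. elegans, five seconds allows roughly 120 µm of movement in gel alone, 25 µm in a 40 µm gap, and 1–2 µm in a 30 µm gap. A loose mount would scramble nuclear positions between slices.

**2. How can the group set a suitable gap?**

They should try polystyrene spacer beads 0.4–0.5 times the body width, so 30 µm beads suit these animals. The beads go into the F127 at 4°C. After surrounding a small drop of worms with this mixture and coating the coverslip, they press evenly until the glass meets one layer of beads, finishing within two minutes. Warming to room temperature sets the gel.

**3. Can they assume the animals will be still and unharmed?**

They cannot. C. elegans copes well with ten minutes of such flattening, but experience is mixed among labs, and this species may differ. They should record a trial time-lapse, wash the animals free, and compare movement and fertility with unmounted siblings.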